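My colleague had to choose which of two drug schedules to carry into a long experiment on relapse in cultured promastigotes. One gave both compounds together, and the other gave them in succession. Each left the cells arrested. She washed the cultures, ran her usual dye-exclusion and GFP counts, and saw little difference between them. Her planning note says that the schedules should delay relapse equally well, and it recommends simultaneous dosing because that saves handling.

The recommendation needs regrowth data. Arrested cells can stay intact and fluorescent without ever dividing again, so schedules that stain alike can recover very differently. Even a schedule that stains better may recover less often. She should wash several independent cultures per line and schedule, include controls given only the first drug, and check weekly for multiplying cells that survive passage. She should then choose using the fraction regrown by a fixed day, with its binomial interval, and keep the negative cultures longer in case they recover late.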